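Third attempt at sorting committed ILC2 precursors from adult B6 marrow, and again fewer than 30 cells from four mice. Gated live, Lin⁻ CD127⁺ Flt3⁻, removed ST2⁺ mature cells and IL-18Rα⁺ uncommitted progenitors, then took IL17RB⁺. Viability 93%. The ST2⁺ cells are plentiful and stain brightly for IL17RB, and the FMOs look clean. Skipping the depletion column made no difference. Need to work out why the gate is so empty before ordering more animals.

My best bet is that the IL-18Rα exclusion is removing the cells I want. IL-18Rα persists through ILC2 commitment and is lost only after ST2 appears, so excluding both markers leaves almost nothing. Bright IL17RB staining, good viability and the column test argue against a technical loss.

Before ordering mice, I'll reopen the files, take all Lin⁻ CD127⁺ Flt3⁻ IL17RB⁺ cells and plot ST2 against IL-18Rα. The missing cells should be ST2⁻ IL-18Rα⁺. If everything is ST2-bright, the earlier stage is probably too rare for bulk sorting. I'll also compare gated events with the sorter's count to check for aborts.

Next time, I'll add PD-1 and index sort Lin⁻ CD127⁺ Flt3⁻ ST2⁻ IL-18Rα⁺ IL17RB⁺ cells, taking PD-1⁺ as early and PD-1⁻ as late committed precursors. I'll record α4β7 without gating on it, because it falls as IL17RB appears. These markers don't prove that every cell is committed, so I'll test that by growing single cells on OP9-DL1 with IL-7 and SCF for 10 to 14 days, alongside IL17RB⁻ PD-1⁺ progenitors.

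The cells conventionally called ILC2 precursors are in my "mature" fraction. If those will do, I'll sort ST2⁺ CD25⁺ Sca-1⁺ KLRG1⁻ cells, which should give thousands per mouse.

Crushing the pelvis and spine along with the legs will raise the yield per mouse. If numbers stay tiny, I'll stick to clonal assays.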